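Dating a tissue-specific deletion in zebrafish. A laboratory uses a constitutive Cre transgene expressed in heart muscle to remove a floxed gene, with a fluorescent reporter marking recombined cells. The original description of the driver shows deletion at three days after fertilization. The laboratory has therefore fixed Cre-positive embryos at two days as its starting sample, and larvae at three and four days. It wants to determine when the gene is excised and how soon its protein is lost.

A published deletion date establishes only that recombination occurred by that age. Onset may be earlier, because detection depends on the stages sampled and the assay, and existing RNA and protein outlast excision. In mice, for example, AMH-Cre is cited at E14–15 but can label essentially all Sertoli cells by E12.5, about a day before protein loss.

Begin by staining the two-day fish for the reporter. If they are labeled, collect progressively younger embryos until labeling is absent, including stages before the driver's promoter normally becomes active. Extend later only while protein persists. Include Cre-positive reporter fish with wild-type target alleles.

Identify heart muscle cells with a marker independent of the target. For each fish, calculate labeled heart muscle cells divided by all heart muscle cells, and protein-negative labeled cells divided by all labeled cells. Confirm target excision by PCR on sorted cells. Report each transition as an interval, or "by" the earliest stage if already complete.

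The mouse timings vary between labs and cannot predict those in fish, so check each driver and target directly.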